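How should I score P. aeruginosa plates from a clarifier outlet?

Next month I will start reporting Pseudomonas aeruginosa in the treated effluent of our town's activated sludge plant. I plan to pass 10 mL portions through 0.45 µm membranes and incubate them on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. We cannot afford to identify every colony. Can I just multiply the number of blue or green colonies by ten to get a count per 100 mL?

Best answer: Coloured colonies on these effluent membranes come from both P. aeruginosa and other bacteria. Most true colonies are brown-tinged, so your rule would miss most of them.

Pick blue, green, brown and brown-tinged colonies, restreak them directly on the same agar, at most eight per plate, and incubate as before. With treated effluent, roughly a quarter fail to regrow, almost all of them other organisms. False positives drop from about a third to roughly a tenth, and very few true colonies are lost. Multiply only the number that regrow by ten.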